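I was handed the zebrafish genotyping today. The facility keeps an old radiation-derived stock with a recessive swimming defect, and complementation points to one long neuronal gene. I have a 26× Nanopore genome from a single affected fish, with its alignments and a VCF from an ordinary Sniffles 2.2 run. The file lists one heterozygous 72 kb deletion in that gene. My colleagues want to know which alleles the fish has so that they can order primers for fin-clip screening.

If I design primers from this file alone, I could end up tracking only one of two mutant alleles. Sniffles tests long deletions against their flanking coverage, and the expected ratio of 0.5 is uncomfortably near its ceiling of about 0.66. The 72 kb event passed, but a bigger one opposite it might have failed. For now I will put down "undetermined".

My first job is a depth profile extending a few megabases beyond both ends of the gene, with bin width chosen from the noise in normal regions. Doubling each bin's ratio to the diploid baseline will give me copy number.

I will also repeat the calling with `--long-del-coverage 1.5 --long-dup-coverage 1.1`, believing extra calls only when junction reads and depth edges agree. A plateau at three or four copies needs following up even without a call, since neither new settings nor another aligner reliably recovers large gains. Two variants would need phasing by reads or optical mapping.

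Support for these settings is thin, so I should test them on a fish with a known large deletion.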